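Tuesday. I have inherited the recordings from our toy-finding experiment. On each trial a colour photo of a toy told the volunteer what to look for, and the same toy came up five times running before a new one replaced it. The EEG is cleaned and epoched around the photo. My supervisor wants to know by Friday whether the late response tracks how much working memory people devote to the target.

I should establish the late wave's sign and scalp distribution before I give it a name. My reflex would be to measure a parietal late positive component (LPC), which declines as simple shapes repeat. But photos can put a frontocentral negative slow wave in that same interval. As it fades, the numbers climb, and I would end up claiming that a well-practised toy takes more effort. With Pz alone I might miss it entirely.

So I'll use averaged mastoids and a 200 ms pre-cue baseline, average all five presentations, and inspect Fz, Cz and Pz beside a 475–700 ms map. I need the map because polarity depends on the reference.

If I see a sustained frontocentral negativity, I'll extract each volunteer's signed Cz mean per presentation, then subtract the first from the average of the rest. Positive will mean it shrank.

The N2 (200–250 ms) and N400 (350–450 ms) get their own columns. Could my late effect just be lingering familiarity? It might, if its map and repetition pattern match the N400's. The slow-wave account rests on little evidence, so I'll check behaviour and contralateral delay activity before mentioning memory.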